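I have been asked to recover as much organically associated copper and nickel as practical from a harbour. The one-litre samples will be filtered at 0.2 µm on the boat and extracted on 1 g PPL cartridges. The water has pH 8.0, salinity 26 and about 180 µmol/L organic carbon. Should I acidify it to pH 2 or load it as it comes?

Metal-rich silt is the obvious concern in a harbour, but filtration on board deals with that. What makes me pause is discarding everything the sorbent misses, since a selective trap can let most of a target go. In rivers, charged ligands slip through at pH 8, and acid improves carbon retention about fourfold, enough to roughly double copper and nickel despite dissociation.

For natural pH to cost me anything, acid must rescue more metal than it releases. For these two elements, that stops being true by a salinity of about 17, where untreated water yields as much or more. Mine is at 26, and I need no other metals. I will load slowly at natural pH and report copper and nickel extractable under that condition.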